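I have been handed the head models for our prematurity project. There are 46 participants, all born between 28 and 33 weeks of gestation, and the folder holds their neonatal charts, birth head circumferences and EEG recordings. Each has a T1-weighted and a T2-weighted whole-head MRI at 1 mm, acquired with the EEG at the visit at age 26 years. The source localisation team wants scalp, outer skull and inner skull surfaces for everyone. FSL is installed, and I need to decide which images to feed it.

My default would be Betsurf with both contrasts. Is there any reason to depart from that?

The case I know to watch for is the outer scalp in newborn scans. There, adding T2 can roughly double the error, possibly because weak scalp contrast on T2 draws the fit away from an edge that is clear on T1. For those images I would threshold the T1 and compare the result with T1-only Betsurf.

But these people were scanned at 26. Their gestational ages describe their births, and the heads in the images have adult skulls and adult scalps, which is the anatomy Betsurf was built for. I also need the inner skull. Bone and cerebrospinal fluid are both dark on T1, whereas the fluid is bright on T2, so the second image has a real job to do. I will use both.

1. I will look through each pair for motion and confirm that the scalp is fully in view.
2. I will put the images in standard orientation with `fslreorient2std`.
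3. I will run `bet T1.nii.gz subject -A2 T2.nii.gz` on a few participants. This performs the brain extraction and registrations, then calls Betsurf.
4. I will check the alignment and overlay all three surfaces on the T1 in three planes, looking closely at the sinuses and skull base.
5. If the initial brain outline is poor, I will adjust `-f` or trim excess neck and rerun.
6. I will process the remaining participants and inspect them in the same way.
7. I will confirm that the meshes are closed and nested without crossing, then export them in the coordinates the EEG team uses.

The ordinary two-image pipeline suits this job, so I can start the first few today.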